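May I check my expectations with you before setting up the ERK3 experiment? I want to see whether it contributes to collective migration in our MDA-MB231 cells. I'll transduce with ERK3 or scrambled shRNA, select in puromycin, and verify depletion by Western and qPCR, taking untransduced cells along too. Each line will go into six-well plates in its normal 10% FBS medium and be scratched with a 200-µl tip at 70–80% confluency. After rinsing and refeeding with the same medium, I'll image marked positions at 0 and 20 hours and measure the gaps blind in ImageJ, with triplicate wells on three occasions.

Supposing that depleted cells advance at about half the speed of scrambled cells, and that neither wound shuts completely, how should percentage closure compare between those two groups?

I start from what a scratch assay assumes, which is a continuous sheet whose edge moves into an empty strip. MDA-MB231 cells are mesenchymal, lack E-cadherin and tend to move individually, and at 70–80% confluency they also have spaces behind the edge. I would therefore expect ragged fronts with stragglers. They still spread readily into a scratch, though, and a consistent rule for measuring cell-free area should easily resolve a twofold difference. This mainly limits whether I could call the movement collective.

Next I wonder about division, since the cells stay in 10% serum. With a doubling time of roughly 25–35 hours, numbers could rise about 1.5 to 1.7 times in 20 hours, and knockdown might reduce that. But most daughters will arise away from the wound, where there is still room for them, and these motile cells can crawl many cell widths in that time. To explain a halving of advance, growth would have to supply about half the control closure and be almost abolished by knockdown. That seems unlikely, although a modest contribution is possible. Counting cells in parallel wells would show its scale.

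Finally, percentage closure is the distance covered by both edges divided by the starting width. It is proportional to speed as long as the wound stays open, which is given here. Starting widths need to be similar, and the same tip with images at time zero takes care of that or reveals any mismatch.

I would expect the depleted cells to show about half the percentage closure of the scrambled cells, for example 30% against 60%. I would report the distance advanced too, and describe the result as reduced migration into the wound, since showing coordination between cells would need time-lapse tracking.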